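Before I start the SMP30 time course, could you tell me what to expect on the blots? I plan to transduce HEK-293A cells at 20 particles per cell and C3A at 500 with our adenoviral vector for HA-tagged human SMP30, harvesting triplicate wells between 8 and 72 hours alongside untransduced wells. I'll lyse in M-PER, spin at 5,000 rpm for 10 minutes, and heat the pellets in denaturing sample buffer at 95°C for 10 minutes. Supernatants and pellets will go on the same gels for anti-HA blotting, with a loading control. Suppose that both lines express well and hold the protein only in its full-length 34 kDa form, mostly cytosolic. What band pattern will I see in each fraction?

You should see a single HA band at about 34 to 35 kDa, allowing for the tag, strong in the supernatants and faint or absent in the pellets, in both cell lines. The untransduced wells should lack it.

M-PER is a mild detergent reagent that releases soluble cytosolic proteins, and your spin will bring down mainly nuclei, debris and any unbroken cells. A little SMP30 will be carried along in those cells or in trapped liquid. Heating the pellet in sample buffer will release it at the same size, so any pellet band should line up with the supernatant band.

I do wonder whether proteases freed during lysis could clip the protein and give you smaller bands that were never in the cells. They would have to cut a noticeable fraction during a short extraction and a ten-minute spin, and leave stable pieces that still carry HA. SMP30 is a compactly folded protein, and lysis greatly dilutes the proteases. With ordinary cold handling and the usual inhibitor cocktail, I wouldn't expect visible fragments.

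Over time, the band should be weak or undetectable at 8 hours, clear by roughly 24, and strongest around 48 to 72, while the loading control stays steady within each fraction. The two lines may differ in intensity, particularly because 293A cells supply E1 and let the vector replicate, but the band's position will be the same throughout.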